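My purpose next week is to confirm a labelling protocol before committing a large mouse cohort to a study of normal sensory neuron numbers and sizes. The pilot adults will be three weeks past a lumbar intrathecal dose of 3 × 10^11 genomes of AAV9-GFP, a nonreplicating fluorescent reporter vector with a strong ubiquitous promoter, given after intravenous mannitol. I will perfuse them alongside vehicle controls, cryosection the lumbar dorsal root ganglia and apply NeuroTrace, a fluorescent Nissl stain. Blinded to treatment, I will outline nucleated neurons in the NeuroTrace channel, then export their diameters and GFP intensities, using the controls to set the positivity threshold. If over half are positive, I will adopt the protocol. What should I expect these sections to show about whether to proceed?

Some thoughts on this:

Lumbar ganglia are readily reached by intrathecal AAV9, and three weeks is enough for strong expression, so we can reasonably expect more than half the outlined neurons to be green. Mannitol and needle injury should cancel out provided the vehicle animals receive both. Autofluorescence is also covered by the control threshold, and a red or far-red NeuroTrace keeps GFP bleed-through small.

Only the treated neurons, however, must cope with a heavy vector load and continuous production of a foreign protein. Being nonreplicating does not prevent that burden. Sensory neurons are particularly vulnerable to AAV overexpression, and 3 × 10^11 genomes is a substantial dose in a mouse's small cerebrospinal fluid volume. Stressed neurons can disperse their Nissl substance, displace their nuclei, change size and eventually die, with some injury plausible by three weeks.

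That feeds straight into our measurement. NeuroTrace largely stains ribosomal RNA, so the brightest GFP cells could be the palest in the channel we use for outlining. We could miss them or misplace their borders, and blinding would not help. Dead cells would vanish from the count altogether. If 80 of 100 neurons were transduced and 20 of those disappeared, we would score 60 of 80, or 75%, and comfortably pass a protocol that had removed a fifth of the population. Since large neurons are often well transduced, the size distribution could shift too.

We should therefore expect good labelling, with a real risk of faint or abnormal Nissl staining in strongly green neurons and extra small cells clustered around them. Some disturbance seems more likely than not, although outright loss is much less certain. We should run the pilot but hold the large cohort until treated ganglia also match controls in stereological neuron counts and size distributions, and adjacent sections stained for the injury marker ATF3 show no excess. Passing the halfway mark alone would not show that these neurons are still normal.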